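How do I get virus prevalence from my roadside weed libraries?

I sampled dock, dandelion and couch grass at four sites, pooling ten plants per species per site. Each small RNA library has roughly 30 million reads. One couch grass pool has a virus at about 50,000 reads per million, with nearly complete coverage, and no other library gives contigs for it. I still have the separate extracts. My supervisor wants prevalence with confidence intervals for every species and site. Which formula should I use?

Best answer: Use a binomial interval, but first you need counts, which these libraries cannot supply. Your strong pool shows only that at least one plant is infected.

You might reason that one plant contributes at least 5,000 reads per million and could never be missed elsewhere. However, yield depends on host silencing as well as virus abundance, and can differ a thousandfold or so within a species. A deep library can look negative with most or all of its plants infected.

1. Preserve those separate extracts.
2. List candidates from contigs in any library and from earlier local surveys. Make sure your database includes recently described regional viruses.
3. Map all libraries to all candidates. Record contigs, genome coverage and reads per million (mapped reads / total reads × 1,000,000). A working rule flags any two of a contig, over 200 reads per million and over 60% coverage. Failing it does not show absence.
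4. **Run RT-PCR for every candidate on all twelve pools, including those negative by sequencing.** This step matters most. Check the primers against your assemblies first.
5. Include positive and negative controls, and sequence the products, since host sequences can give bands of the right size. Re-extract surprising positives to check for contamination.
6. Test each plant in every RT-PCR-positive pool. Report positives divided by plants tested, with an exact binomial interval.

Where the methods disagree, inspect read lengths. Plentiful 21–22 nucleotide reads across the genome support active silencing, but sparse reads of mixed lengths or a 24-nucleotide peak can also come from infected plants.

If RT-PCR is impossible, write "not detected by small RNA sequencing; number infected undetermined," with no zero or interval. Symptoms cannot fill the gap.

Evidence on how often and why sequencing misses infections is thin, so compare the two methods across your own pools. Remember also that RT-PCR detects RNA without proving replication, especially for insect-associated viruses.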